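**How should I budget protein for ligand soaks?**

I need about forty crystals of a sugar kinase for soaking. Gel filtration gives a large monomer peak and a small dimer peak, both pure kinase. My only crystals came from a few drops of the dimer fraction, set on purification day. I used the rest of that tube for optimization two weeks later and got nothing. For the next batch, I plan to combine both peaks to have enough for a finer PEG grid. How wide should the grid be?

**Best answer:** Retry the original condition with freshly separated dimer before designing any grid. Your tube may have partly reverted to monomer, and combining peaks would take you further from the sample that worked.

You may also be able to get much more dimer. A new preparation can be far from equilibrium, and its minor peak can become the major one after a few cold days.

Hold up to half of the next batch at 4 °C and several mg/mL. Fractionate the rest and set drops immediately. Inject equal samples of the held portion daily for at least three days, tracking dimer area/(monomer area + dimer area). When that levels off, fractionate it, concentrate the dimer and set your soaking trays straight away. Stop waiting sooner if aggregate grows or recovery drops.

Flash-freeze spare aliquots at once and check a thawed one on the column. Support for this approach comes from just one protein, so rerun your isolated pools after one and three days to see whether they really drift.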